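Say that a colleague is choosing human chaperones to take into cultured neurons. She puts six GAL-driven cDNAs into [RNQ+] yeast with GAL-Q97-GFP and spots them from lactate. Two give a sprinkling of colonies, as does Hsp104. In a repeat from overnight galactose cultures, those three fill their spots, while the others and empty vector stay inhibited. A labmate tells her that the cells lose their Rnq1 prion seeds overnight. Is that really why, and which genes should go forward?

Seed loss is a possible explanation that has not been demonstrated. The night in galactose might instead permit some other adaptation or favor cells that express less Q97.

Her choice need not wait for the mechanism. Sparse growth from lactate followed by uniform growth after preinduction is how co-induced suppressors behave in this assay. Judging by the first plate alone, and calling its colonies escapers, would have cost her both candidates. She should count those colonies against the vector and base her calls on the preinduced set.

To learn whether either chaperone affects Rnq1, she can express it without polyQ for one and seven days beside a control. Working at 4°C, she would clear detergent lysates at 800 g for 3 minutes, spin them at 85,000 g for an hour, and blot supernatant and pellet for Rnq1.

For the neuron shortlist, she should retransform both cDNAs into one [RNQ+] stock, repeat the overnight induction alongside empty vector, and advance each one that rescues again with Q97 still expressed.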